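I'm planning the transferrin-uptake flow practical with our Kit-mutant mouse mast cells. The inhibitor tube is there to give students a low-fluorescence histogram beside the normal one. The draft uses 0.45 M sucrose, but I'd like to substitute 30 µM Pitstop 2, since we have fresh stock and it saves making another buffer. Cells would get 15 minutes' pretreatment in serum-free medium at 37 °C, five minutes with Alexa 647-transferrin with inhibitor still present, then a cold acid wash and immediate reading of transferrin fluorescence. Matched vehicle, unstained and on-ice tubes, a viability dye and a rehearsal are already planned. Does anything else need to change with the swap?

Transferrin enters cells mainly through clathrin-coated pits, and both hypertonic sucrose and Pitstop 2 interfere with that route. Pitstop 2 has considerable off-target activity, including effects on clathrin-independent uptake, which would matter if the tube had to establish a mechanism. Here it only has to produce a visibly lower histogram, and sucrose is itself far from specific.

The practical conditions suit the compound. Serum albumin can sequester Pitstop 2, but the medium is serum-free. Inhibition can reverse after washout, but the drug stays present throughout the transferrin pulse. Fifteen minutes at 30 µM is a conventional pretreatment, and a total exposure of about twenty minutes limits the opportunity for toxicity. The swap introduces DMSO, which the matched vehicle already covers, and the viability dye prevents dead cells from being mistaken for inhibited ones.

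Blocked cells can retain plenty of transferrin on their surface receptors, and a cytometer would count this along with internalised ligand. The cold acid wash removes that surface signal, with the on-ice tube showing how much survives stripping. Immediate reading leaves little time for recycling to dim the normal sample. Any fluorescence from the compound or from mast cell granules is unlikely to matter in the far-red channel used for Alexa 647.

The Kit mutation could alter growth, transferrin receptor abundance or the trafficking of Kit itself. However, the measurement concerns transferrin alone, and both histograms come from the same cell population, so the genotype does not confound the comparison. There remains a risk that inhibition will be less complete than with sucrose in these particular cells. Even a partial shift would serve the lesson if the peaks are distinguishable, and the planned rehearsal will show that separation before any student handles a tube.

Nothing else needs to change. Substitute 30 µM Pitstop 2 and proceed to the rehearsal with the protocol as written.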